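When does a missing signal say more about delivery than about the specimen? Heterocysts, the nitrogen-fixing cells of certain cyanobacteria, stop labeling with RNA probes as they mature, then label again later. Expression seems to pause, but the probable explanation is a new envelope that is temporarily too tight for the probes.

A transporter in an animal cell can likewise seem partly resistant to a chemical aimed at its cytoplasmic side. Here the cause is known: the membrane admits too little, and sufficient detergent reveals the full inhibition. Both measurements fall short when something lies between agent and target.

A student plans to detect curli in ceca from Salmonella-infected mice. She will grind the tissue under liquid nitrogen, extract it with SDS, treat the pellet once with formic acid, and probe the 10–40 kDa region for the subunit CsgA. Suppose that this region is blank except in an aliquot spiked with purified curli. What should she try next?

The acid corresponds to the probe or modifying chemical, and tissue debris may correspond to the envelope or membrane, although such shielding is unproven. Native fibers can withstand one treatment and remain in the well, above the region she examines. Added fibers may dissociate more easily, so the spike could wrongly persuade her that the ceca contain no curli.

The remedies do not carry over, since later sampling leaves fibers just as embedded and curli withstands detergent. She should repeat the acid treatment to a total of three rounds. For the pellet from 50 mg of tissue, each requires 500 µL of fresh 90% formic acid, added in a hood, an hour at −80°C, and 24 hours of lyophilization. She should then blot the entire gel, seeking monomer at 15–17 kDa, dimer at twice that, and material in the wells. A well-only signal suggests unfinished depolymerization and warrants more rounds.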